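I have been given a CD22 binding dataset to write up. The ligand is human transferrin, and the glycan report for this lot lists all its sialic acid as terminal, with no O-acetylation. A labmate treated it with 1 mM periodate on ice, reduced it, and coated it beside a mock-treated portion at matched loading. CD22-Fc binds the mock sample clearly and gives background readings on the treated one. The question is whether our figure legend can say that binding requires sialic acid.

Periodate on a glycoprotein makes me pause, because it leaves many sugars intact. That causes trouble when a receptor's ligand includes resistant inner residues, such as 3-substituted galactose. Weak native binding can then rise, possibly because damage to the outer sugars improves access.

Is there any such reserve of ligand for CD22? It needs sialic acid with an intact side chain, and that side chain is exactly what cold, dilute periodate cuts. According to the report, every sialic acid in this lot is terminal and none is O-acetylated, so none is internal or chemically protected. The galactose and mannose farther in will survive, but CD22 cannot bind them on their own. The conditions for a gain are absent.

I will analyze this the normal way, subtracting the blank and plotting treated against mock-treated protein with the replicates shown. The loss of signal means what my labmate thinks it means. The legend will say that CD22 binding to transferrin requires intact sialic acid, as shown by its sensitivity to mild periodate.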